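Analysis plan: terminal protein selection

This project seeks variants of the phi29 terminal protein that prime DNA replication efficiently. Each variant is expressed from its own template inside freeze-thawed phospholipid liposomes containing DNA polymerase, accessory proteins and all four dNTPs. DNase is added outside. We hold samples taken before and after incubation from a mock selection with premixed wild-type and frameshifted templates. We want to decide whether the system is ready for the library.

The customary approach is to keep the standard expression membrane and treat each liposome as sealed. That assumption can fail when the selected enzyme makes a nucleotide, because even a charged product may escape and support inactive neighbors. In that case, one starts with about 30 mol% cholesterol and checks separately prepared active and inactive liposomes alone and together.

Our selected product is a protein, which stays inside and becomes covalently attached to the DNA it primes. Nucleotides are supplied equally to all genotypes. We will therefore use the existing lipids and the ordinary analysis.

1. We will quantify both templates by specific qPCR and calculate fold amplification as E^(Ct_start − Ct_end), with E being each assay's per-cycle factor.
2. We will divide wild-type amplification by frameshift amplification to obtain enrichment for each replicate.
3. If enrichment is weak, we will lower the DNA concentration to reduce shared occupancy and repeat the mock selection.
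4. We will proceed once enrichment reproducibly exceeds one and enough DNA is recovered to seed another round.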